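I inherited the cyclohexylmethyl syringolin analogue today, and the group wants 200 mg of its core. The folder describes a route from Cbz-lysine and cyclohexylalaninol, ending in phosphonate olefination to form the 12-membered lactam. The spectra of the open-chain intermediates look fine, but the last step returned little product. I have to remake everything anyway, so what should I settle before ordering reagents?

I should install 2,4-dimethoxybenzyl (Dmb) on lysine's ε-nitrogen before phosphonoacetylating it. That means reductive amination of Nα-Cbz-lysine with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, NaBH₃CN and acetic acid in methanol, at 40 °C overnight.

My instinct would be to fold the chain at its middle amide, but Dmb there sits beside the aldehyde and could cost me the ring altogether. Crowding probably overrides the conformational gain. The evidence is slim, so I will close a small portion of the ε-substituted material first and check for monomer and leftover aldehyde.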